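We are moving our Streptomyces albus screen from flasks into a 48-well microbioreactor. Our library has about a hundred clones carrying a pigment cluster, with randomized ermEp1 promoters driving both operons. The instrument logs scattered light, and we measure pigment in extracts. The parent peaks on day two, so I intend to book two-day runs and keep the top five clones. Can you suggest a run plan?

An endpoint titer reflects when a strain produces as well as how fast. With ermEp1 derivatives, production can begin roughly half a day after the parent's and continue for days longer, despite the constitutive label. Two-day runs could therefore discard your best clones.

1. Book longer runs and screen at about 90 h.
2. Regrow the leaders and the parent, with enough wells to harvest triplicates every 12 h and at 18 and 30 h. Measure pigment and dry biomass for at least 96 h, continuing until pigment plateaus.
3. Report onset as the interval between the last negative and first positive samples, and rank each strain at its own best harvest.
4. Run reporter fusions for the native and synthetic promoters on the same schedule. Calculate specific activity as (sample activity − promoterless activity) / dry biomass.
5. Compare timing, strength and the balance between operons separately. A strong promoter paired with one of native strength may beat two strong ones.

Support for the delay is limited, so let these curves determine your later bookings.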